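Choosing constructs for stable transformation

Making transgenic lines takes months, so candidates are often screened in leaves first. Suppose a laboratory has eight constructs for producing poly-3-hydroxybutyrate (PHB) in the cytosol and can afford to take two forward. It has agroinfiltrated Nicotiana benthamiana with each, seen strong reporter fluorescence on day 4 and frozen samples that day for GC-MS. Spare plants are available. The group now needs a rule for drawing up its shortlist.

A shortlist drawn from those samples could discard the best producers, because even working constructs may yield no detectable PHB at days 3–5. Cytosolic polymer accumulates slowly while expression fades, so neither bright fluorescence nor fear of toxicity justifies an early harvest.

Repeat the screen on a longer schedule.

1. On day 0, mix pathway and P19 strains equally, each at an OD600 of 0.5. Infiltrate about ten plants per construct, include pathway-free controls and mark the patches.
2. On day 5, infiltrate every patch again with the same mixture from fresh cultures.
3. On day 13, note any damage, then weigh and freeze about 100 mg per sample for GC-MS, calibrated against pure PHB.

Once a reference construct exceeds both the controls and the quantification limit, shortlist the two highest yields per gram. A blank day-13 immunoblot is no reason for exclusion, since polymer can outlast the enzymes.

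This timing is workable but not a proven optimum. Keep both the second infiltration and the wait unless a pilot shows that you can drop either.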